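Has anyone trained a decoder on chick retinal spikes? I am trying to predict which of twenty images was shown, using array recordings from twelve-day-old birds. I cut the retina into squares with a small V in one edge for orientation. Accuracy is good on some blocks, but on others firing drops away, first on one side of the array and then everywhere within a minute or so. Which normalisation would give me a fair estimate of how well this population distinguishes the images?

Recordings like these typically arise when a small injury depolarises a patch of bird retina and the disturbance propagates through its neighbours at a few millimetres per minute. This is spreading depression, and it fits your side-to-side loss of firing. Corners are common starting points, even with elevated magnesium, and your V adds more of them.

No normalisation can recover spikes that were never fired. A decoder scored on those blocks would understate what healthy retina can distinguish, so set the affected recordings aside and change the dissection.

Watch the tissue as it flattens, and select a region that never folds. Cut roughly 2–3 mm from it, or less if a fold is in the way, then curve off all the corners. Replace the V with a notebook sketch. After transfer, remove any forceps marks while keeping the border smooth.

This is practical know-how, and the gain from shape alone is unknown. Interleave test flashes with your images, and train on recordings where they stay consistent. If a milky wavefront appears, examine its source for a leftover corner, crease or pinch.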